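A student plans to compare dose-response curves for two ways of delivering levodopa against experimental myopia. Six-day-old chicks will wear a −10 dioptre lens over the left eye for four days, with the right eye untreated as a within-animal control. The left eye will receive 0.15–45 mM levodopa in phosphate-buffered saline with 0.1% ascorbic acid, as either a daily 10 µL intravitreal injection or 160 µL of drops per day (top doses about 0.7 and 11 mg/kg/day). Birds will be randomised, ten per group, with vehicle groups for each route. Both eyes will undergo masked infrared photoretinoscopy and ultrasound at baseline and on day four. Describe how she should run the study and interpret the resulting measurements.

I'd first consider whether the right eye stays a fair control. Drops can be absorbed systemically, and lens wear can slightly influence the fellow eye. However, circulating levodopa is greatly diluted and rapidly metabolised, and chick eyes regulate growth largely independently. The right eye would need to shift by a dioptre or more to distort a lens response of several dioptres, which is unlikely. Comparing right eyes across dose and vehicle groups will check this.

The top concentration needs a practical check. At about 9 mg/mL, 45 mM exceeds levodopa's usual solubility near neutral pH, roughly 15–25 mM. Undissolved drug could create a false plateau at that end, although lower doses would be unaffected. She should confirm the dissolved concentration and cap the series if necessary.

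She can otherwise run the comparison as planned. She should prepare fresh, light-protected solutions with matched vehicle pH, dose at the same time daily, split the drops into small applications, keep lenses clean, and standardise lens-off time and measurement time. For refraction, vitreous chamber depth and axial length, she should calculate the left-minus-right change from baseline and compare it with the same route's vehicle group, since injection itself can slow growth. Less myopia together with less elongation indicates protection. She can then fit each route's ED50 and maximum effect against amount administered, remembering that drops deliver sixteen times more at equal concentration. I'd expect dose-dependent protection by both routes, with drops less potent because little reaches the retina.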